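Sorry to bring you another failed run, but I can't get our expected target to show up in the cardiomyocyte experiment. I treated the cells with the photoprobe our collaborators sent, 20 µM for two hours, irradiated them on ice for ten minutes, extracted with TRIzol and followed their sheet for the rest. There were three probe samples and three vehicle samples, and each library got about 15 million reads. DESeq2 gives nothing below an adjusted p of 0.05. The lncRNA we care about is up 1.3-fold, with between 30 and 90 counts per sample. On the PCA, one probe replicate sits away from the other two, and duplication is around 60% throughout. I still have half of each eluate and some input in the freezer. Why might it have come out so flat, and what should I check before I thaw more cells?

My best bet is that little crosslinked RNA was captured, leaving mostly bead background, which would fit the high duplication. Low counts and an outlier also cost power, so this doesn't exclude binding.

First, run qPCR on the saved eluates and input for the lncRNA and two unrelated transcripts. Clear enrichment of only the lncRNA over vehicle points to the libraries, so remake them with unique molecular identifiers, as deeper sequencing would add little. If all three rise, capture is nonspecific, so try less probe alongside a ligand-free control. Check for preinstalled desthiobiotin too, which can raise background, at least in purified RNA. Meanwhile, check the outlier's yield and rRNA fraction, and look for a local peak that whole-gene counts would dilute.

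If qPCR is flat too, crosslink probe to an in vitro transcript, click with fresh ascorbate and dot blot for biotin. No signal implicates the lamp (usually 365 nm), probe or click. A good signal suggests poor uptake or loss to the TRIzol interphase, so try proteinase K before extraction next time.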